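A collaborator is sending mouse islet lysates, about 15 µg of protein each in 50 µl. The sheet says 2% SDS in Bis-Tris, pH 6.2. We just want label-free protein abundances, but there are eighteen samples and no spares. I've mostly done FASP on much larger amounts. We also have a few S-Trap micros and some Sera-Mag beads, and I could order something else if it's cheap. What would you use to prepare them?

I'd use SP3 with your Sera-Mag beads, provided they're the carboxylate type. It handles 15 µg in 2% SDS well and lets you process all eighteen together. Rehearse first on 15 µg of an expendable lysate in the same buffer.

1. In low-binding tubes, add 1 M TEAB, pH 8.5, to 100 mM, since alkylation is slow at pH 6.2. Check on the mock sample that this gives about pH 8.
2. Reduce with 5 mM DTT for 30 minutes at 56 °C, cool, and alkylate with 15 mM iodoacetamide for 30 minutes in the dark. Quench with another 5 mM DTT.
3. Add 150 µg of washed beads, then ethanol to 60%, and shake for 10 minutes. Avoid pipetting the beads, which stick to tips.
4. Wash three times with 200 µl of 80% ethanol, saving the supernatants until you have data.
5. Digest overnight at 37 °C with shaking in 50 µl of 50 mM TEAB containing 0.5 µg of trypsin/Lys-C.
6. Collect the peptides, acidify, desalt on StageTips and inject 200 to 500 ng in random order, ideally using DIA.

If the rehearsal gives poor or variable recovery, S-Trap micros are an equally sound choice. Buy enough for the whole set and bring the SDS to 5%. I'd avoid FASP, as filter losses matter at this scale.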